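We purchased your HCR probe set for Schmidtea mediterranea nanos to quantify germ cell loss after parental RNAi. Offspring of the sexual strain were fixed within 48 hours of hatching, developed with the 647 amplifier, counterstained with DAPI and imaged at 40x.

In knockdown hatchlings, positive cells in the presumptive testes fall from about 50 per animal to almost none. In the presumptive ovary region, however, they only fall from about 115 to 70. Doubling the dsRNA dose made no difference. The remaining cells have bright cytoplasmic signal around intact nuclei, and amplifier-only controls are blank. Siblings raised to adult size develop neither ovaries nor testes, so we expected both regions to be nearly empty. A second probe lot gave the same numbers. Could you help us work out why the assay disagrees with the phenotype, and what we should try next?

The likeliest explanation is that your knockdown worked and most of the remaining 70 cells are not germ cells. In new hatchlings, over half the nanos-positive cells in the presumptive ovary region lack the germ cell and neoblast marker piwi-1 and are probably somatic. The testis region has no such background. A background of about 70 would mean you lost roughly 45 true germ cells, which fits the empty testes, the dose plateau and the adult phenotype. That identity still needs confirming in your animals.

There are three possibilities to separate:

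- Somatic cells expressing nanos would survive germline loss, and if nanos is your RNAi target, they may be less efficiently silenced. The fix is to count nanos/piwi-1 double positives.
- Less likely, the probes may recognize another transcript. Amplifier-only controls do not test this, and a second lot shares the same design. The fix is a redesigned set.
- Female germ cells may persist at hatching and disappear later, in which case you need a later scoring time.

We suggest first co-staining nanos with piwi-1, using a different amplifier and a 546 or 594 label. The early germ cell marker klf4l is no substitute, as it misses nearly half the female germ cells at hatching. Use about ten control and ten knockdown hatchlings, keep your current fixation, and image the full depth of the head. Score double-positive and nanos-only cells separately, noting their position relative to the brain in DAPI. Require both signals around one nucleus in single sections, and check that neighboring neoblasts stain clearly before calling a cell piwi-1-negative. Exclude dorsal signal near the eyes, since some eye cells also express nanos.

If double positives disappear while about 70 nanos-only cells remain in both groups, use the double-positive count as your readout. If double positives persist, fix siblings at one, two and four weeks to find when they are lost.

The nanos-only cells may be neurons, but this is unconfirmed. To identify them, add a neural marker such as pc2 and test two nonoverlapping halves of the probe set. Signal with both supports real nanos expression, while signal with only one suggests off-target binding. If your dsRNA targets nanos, please send us the region it covers, because probes outside it also avoid detecting residual dsRNA.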